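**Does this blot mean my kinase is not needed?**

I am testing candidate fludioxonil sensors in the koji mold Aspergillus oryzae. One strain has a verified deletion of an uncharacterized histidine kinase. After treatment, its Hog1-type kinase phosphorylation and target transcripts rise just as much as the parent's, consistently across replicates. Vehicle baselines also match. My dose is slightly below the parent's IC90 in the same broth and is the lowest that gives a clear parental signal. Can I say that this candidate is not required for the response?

Yes, report that the candidate is not required under your conditions, and move on to the next one.

A responding deletion strain deserves suspicion when the drug was given far above the growth-inhibiting concentration, for example at a hundred times the wild-type IC90. Such an excess can activate a pathway by another route and conceal a real need for the sensor. Your concentration divided by the IC90 is below 1, and you are already at the lowest dose that clearly activates the parent. That is where dependence should be judged, so adding higher doses would not change this conclusion.

Present the usual analysis. Normalize phosphorylation to total kinase and transcripts to a stable reference, then show each strain's change from vehicle with its uncertainty. Include the matching baselines, which show that you are seeing true induction, and give the dose, broth, culture age and exposure time.

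Keep the wording "not required," since a single deletion cannot exclude a redundant contribution. Any claim about resistance needs its own growth assay.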